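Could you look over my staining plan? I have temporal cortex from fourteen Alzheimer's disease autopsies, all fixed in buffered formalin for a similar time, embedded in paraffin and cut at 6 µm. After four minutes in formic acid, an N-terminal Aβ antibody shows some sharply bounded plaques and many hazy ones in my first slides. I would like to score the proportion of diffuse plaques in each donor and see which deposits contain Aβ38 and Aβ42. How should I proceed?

Images like these arise in three stages. Fixation holds the deposits in place, formic acid exposes buried Aβ epitopes, and antibodies mark what is accessible. The outline you see therefore depends on how well the plaque survives preparation.

That is a concern in APP knock-in mice, where paraformaldehyde fixation followed by formic acid can make plaques look diffuse and leave Aβ38 smeared or undetectable. One unproven explanation is that their rapidly formed plaques are too weakly fixed. For those animals, you would use Bouin's or Davidson's fluid and compare fixatives before interpreting haze.

Your blocks are from human autopsies. Human plaques tolerate this treatment, and diffuse deposits are an ordinary feature of Alzheimer's cortex, so you can keep your protocol.

1. Cut adjacent sections from each block, then dewax and rehydrate them.
2. Treat the sections for immunostaining with 98% formic acid for four minutes in a fume hood, and wash thoroughly.
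3. Block, then stain one section with the N-terminal antibody and double-label the next for Aβ38 and Aβ42. Include a known positive section and a control without primary antibody, which also helps you recognise lipofuscin autofluorescence.
4. Stain another section with thioflavin S, omitting formic acid, to identify dense cores.
5. Image systematically sampled fields across the cortical depth, using identical settings for all donors.
6. Define diffuse and compact plaques in advance and score coded images. Record vascular deposits separately.
7. For each donor, divide the diffuse plaque count by the total plaque count, and calculate the fraction of each plaque type that carries each peptide. Treat the donor as the unit of analysis.

Provided the staining controls behave, report the hazy deposits as diffuse plaques. You have no need to seek tissue preserved in another fixative.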